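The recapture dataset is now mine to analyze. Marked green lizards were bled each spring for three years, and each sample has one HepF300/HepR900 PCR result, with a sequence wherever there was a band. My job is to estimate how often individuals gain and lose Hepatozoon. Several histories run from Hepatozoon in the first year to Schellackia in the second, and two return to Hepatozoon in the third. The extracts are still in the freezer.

Before calling those switches clearance, I need to ask what a lizard would look like if it kept Hepatozoon and acquired Schellackia. It could look exactly like this. The primer pair prefers eimeriorinid template in a mixture, and the winning product can leave no hint of Hepatozoon in the chromatogram.

Every Schellackia capture therefore gets a missing value for Hepatozoon. I'll thaw those extracts and run a hemogregarine-specific PCR. A verified positive removes the apparent loss, while a negative becomes "not detected." Only then will I estimate gains and losses.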